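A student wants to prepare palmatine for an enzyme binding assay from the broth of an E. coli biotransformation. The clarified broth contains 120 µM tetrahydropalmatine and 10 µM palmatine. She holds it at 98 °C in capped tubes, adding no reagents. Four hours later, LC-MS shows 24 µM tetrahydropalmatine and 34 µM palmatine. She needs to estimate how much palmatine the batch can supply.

**Question 1. How much precursor has been consumed, and how much became palmatine?**

Consumption is 1 − 24/120, or 80%. Net yield excludes the palmatine she started with, so it is (34 − 10)/120, or 20%. That leaves 120 − 24 − 24 = 72 µM unaccounted for.

**Question 2. Can further heating add only the 24 µM still present as precursor?**

No, it may add far more. The oxidation removes four electrons, but the precursor's signal vanishes at the first step. Much of the missing 72 µM is probably partly oxidized material that forms palmatine slowly. In yeast broth, heating for 36 hours instead of four can roughly quadruple the product.

**Question 3. How should she find the attainable amount?**

She should heat replicate capped aliquots with equal air headspace for 12, 24, 36 and 48 hours, stopping once palmatine stays within replicate error across widely spaced samples. That plateau is her supply, and (plateau − 10)/120 is her net yield. Figures for yeast may not hold in bacterial broth, so her own curve must decide.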